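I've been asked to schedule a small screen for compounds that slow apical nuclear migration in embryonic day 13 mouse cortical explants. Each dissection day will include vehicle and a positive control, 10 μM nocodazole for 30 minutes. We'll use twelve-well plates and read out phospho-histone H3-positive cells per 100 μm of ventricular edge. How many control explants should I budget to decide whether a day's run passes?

That depends on the control's true effect, and I notice that I'm expressing it relative to something else the treatment could alter. When a yardstick moves, its movement gets credited to whatever is being measured. Topoisomerase assays have this trouble: the drug dose giving half-maximal DNA breakage is defined against each enzyme's own maximum, so a resistant enzyme whose maximum has collapsed can still look sensitive.

My yardstick is the tissue's edge. Without microtubules, tall progenitors can shorten and widen, spreading the same mitoses over more micrometres. I could pass every run without showing that the assay detects slowed migration at all.

Brief nocodazole can thin the wall and extend that edge 1.2–1.3-fold, taking about 20% off the density. Not every lab finds this, so the first day goes to checking. I'll trace the apical curve between fixed landmarks before and after dosing, divide the treated fold change by the vehicle's, and multiply treated density by that factor. I'll budget control explants from whatever deficit remains, allowing for error in the factor. If little remains, this control can't serve as my pass criterion.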